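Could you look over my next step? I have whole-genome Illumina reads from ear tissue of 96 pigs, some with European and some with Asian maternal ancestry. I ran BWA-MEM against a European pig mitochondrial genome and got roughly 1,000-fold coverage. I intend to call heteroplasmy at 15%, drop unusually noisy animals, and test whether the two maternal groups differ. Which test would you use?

Use a rank-sum test, but first give the Asian lineage its own reference. Your current mapping can inflate its heteroplasmy despite that coverage and threshold, and dropping noisy pigs now could selectively remove it.

1. Confirm each pig's lineage on a coding-region tree, keeping all 96.
2. Pick a complete mitogenome near the base of each lineage. Reject candidates with gaps, nonsense variants, numerous private changes or clustered reversions.
3. Run every pig against each separately. Keep deduplicated, properly paired primary alignments above mapping quality 30, and require at least base quality 20, depth five and minor fraction 0.15.
4. Within each lineage, compare mixed and missing coding counts between references with a signed-rank test. This shows how much bias your pipeline has.
5. Compare the groups using only own-lineage alignments.
6. Now exclude counts above Q3 + 1.5 × IQR, pooling lineages only if their distributions agree. Report the comparison with and without those animals.

Treat the remaining calls as candidates, since nuclear copies and contamination can survive remapping.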